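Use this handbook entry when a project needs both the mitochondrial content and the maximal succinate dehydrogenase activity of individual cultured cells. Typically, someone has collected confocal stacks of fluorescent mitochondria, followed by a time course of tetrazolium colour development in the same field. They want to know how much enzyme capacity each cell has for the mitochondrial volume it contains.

A quick calculation from MitoTracker Green-stained cells probably understates capacity. Even 200 nM for 15 minutes can inhibit activity, despite thorough washes and an artificial electron carrier.

1. Label with matrix-targeted GFP, because it has no known effect on this rate.
2. Keep that label throughout, because MitoTracker tends to yield smaller volume densities.
3. Compare activity in 20–30 labelled, imaged cells and as many unlabelled ones, because evidence across dyes and cell types is lacking.
4. Replace earlier stained-cell rates by assaying unlabelled sister cultures, because no accepted multiplier repairs them.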